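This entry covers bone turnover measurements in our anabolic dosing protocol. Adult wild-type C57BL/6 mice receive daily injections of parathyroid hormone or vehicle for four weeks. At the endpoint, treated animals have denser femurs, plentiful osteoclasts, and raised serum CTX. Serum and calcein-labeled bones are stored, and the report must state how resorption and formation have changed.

The standard approach reads CTX as total resorption, which can mislead when dense bone results from defective osteoclasts. Such mutants may have over twice normal CTX, and impaired TRAP secretion can undermine division by TRAcP 5b. Each of those lines requires a direct resorption assay, from spleen if bone has replaced the marrow. Our animals are wild type and receive a hormone that stimulates turnover, so the standard reading applies.

1. Use serum collected after the same fast and at the same hour, because feeding and time of day shift CTX.
2. Assay CTX in duplicate with both groups on each plate, so that plate differences cannot mimic treatment effects.
3. Calculate the treated/vehicle ratio and its confidence interval with one value per mouse, since duplicates are not independent. Report an interval above one as increased resorption. No osteoclast cultures are needed.
4. Measure bone formation rate from the calcein labels, because CTX does not measure deposition.
5. If both rise while bone mass increases, report elevated turnover favoring formation, since net gain requires deposition to exceed removal.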